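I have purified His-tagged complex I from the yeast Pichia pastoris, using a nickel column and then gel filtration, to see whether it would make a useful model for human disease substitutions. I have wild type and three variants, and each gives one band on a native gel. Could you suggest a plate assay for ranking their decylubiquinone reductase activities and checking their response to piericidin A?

Most people would follow NADH oxidation, but this yeast also has alternative NADH dehydrogenase (NDH2). It can survive both columns in Yarrowia preparations, and might in yours. Variable carryover makes dead variants look active and piericidin-resistant.

Use 200 µM deamino-NADH, which NDH2 essentially ignores, with and without 1 µM piericidin. Run NADH alongside, since inhibitor-insensitive activity unique to NADH indicates carryover. Treat deamino-NADH rates that match inhibited wild type and do not fall with piericidin as background. Never normalize those to complex I content, because that can manufacture residual activity.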